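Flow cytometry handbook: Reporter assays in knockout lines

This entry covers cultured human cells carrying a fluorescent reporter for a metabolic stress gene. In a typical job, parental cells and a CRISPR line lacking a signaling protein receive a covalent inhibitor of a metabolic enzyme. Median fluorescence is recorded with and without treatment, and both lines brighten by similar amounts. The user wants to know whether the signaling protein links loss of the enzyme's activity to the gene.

Confirm that the compound induces the reporter through its intended enzyme before calling the signaling protein dispensable. A reactive compound may activate the promoter by a second route that hides the knockout's defect.

1. Test chemically unrelated, selective inhibitors in both lines, because they are unlikely to share side effects.

2. Take a time course in a medium where cells need the enzyme, so that the intended signal is present.

3. For each compound, divide the knockout's treated-minus-untreated fluorescence by the parental difference, using linear values. Low ratios with selective inhibitors implicate the protein despite a high ratio with the original compound.

4. Treat cells lacking the enzyme and compare them with their own untreated baseline, which may be raised. Continued induction is the most direct evidence of another route.

5. If you identify that route's regulator, remove it and retest the signaling protein, since its contribution should then be visible.

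Whether your compound has a second route must be established locally. Until then, limit conclusions to that compound.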